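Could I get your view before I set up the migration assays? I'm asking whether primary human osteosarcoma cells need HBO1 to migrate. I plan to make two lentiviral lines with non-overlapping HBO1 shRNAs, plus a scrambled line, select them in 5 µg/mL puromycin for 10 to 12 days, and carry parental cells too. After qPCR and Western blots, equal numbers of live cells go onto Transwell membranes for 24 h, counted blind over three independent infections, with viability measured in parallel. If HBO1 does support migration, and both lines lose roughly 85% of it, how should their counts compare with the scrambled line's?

The shRNAs are the first thing I would question, because each can repress unintended transcripts through its seed sequence, and a scrambled hairpin won't reproduce that. To mislead you, though, two unrelated sequences would both have to impair migration by accident and to a similar degree. That is much less likely than a shared effect through HBO1, provided their seeds differ. An shRNA-resistant rescue would strengthen the conclusion, especially if the lines disagree.

The virus, any polybrene, and puromycin also do more than deliver and select. They stress primary cells, and 10 to 12 days of selection can enrich a subpopulation. However, the scrambled line gets the same treatment, independent infections guard against chance selection, and the parental cells will reveal any substantial effect of the procedure. Detachment and contact with the membrane are likewise shared, so I see no reason for them to single out the knockdowns.

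Losing HBO1 could also slow division or increase death, lowering counts without changing motility. Loading equal numbers of live cells removes differences accumulated during selection. With a rough doubling time of two to three days, even complete arrest would leave only about 20 to 30% fewer cells after 24 hours, and partial slowing would do less. Mimicking a halving of migration would take substantial death as well, which your parallel viability measurement should show.

I would go ahead as planned. If HBO1 supports migration, both knockdown lines should give clearly fewer cells on the underside of the membrane than the scrambled line, with scrambled close to parental. The reductions should be broadly similar and recur across infections, but they needn't be 85%, since migration doesn't scale directly with protein level. With comparable viability over the 24 hours, that result would support a role for HBO1 in these cells' migration.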